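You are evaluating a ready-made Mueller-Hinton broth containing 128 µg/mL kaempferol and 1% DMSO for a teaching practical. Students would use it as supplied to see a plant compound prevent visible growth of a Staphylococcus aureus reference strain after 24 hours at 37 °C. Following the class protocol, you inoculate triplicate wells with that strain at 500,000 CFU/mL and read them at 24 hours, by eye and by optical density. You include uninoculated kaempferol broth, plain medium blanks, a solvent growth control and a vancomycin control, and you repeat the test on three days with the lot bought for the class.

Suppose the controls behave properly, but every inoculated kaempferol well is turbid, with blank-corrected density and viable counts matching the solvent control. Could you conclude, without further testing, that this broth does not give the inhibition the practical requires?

Kaempferol is yellow and poorly soluble in water, so at 128 µg/mL I would not trust cloudiness alone to mean growth. Here, though, the uninoculated kaempferol broth accounts for color and precipitate, and the viable counts match the solvent control. Crystals cannot form colonies, so those wells are full of living bacteria.

Could my test have been unfairly hard on the broth? An inoculum of 500,000 CFU/mL is standard for susceptibility testing, and the vancomycin control shows that this setup can reveal inhibition. Clean uninoculated wells argue against contaminated medium, and a pipetting slip would hardly recur in every well on three separate days. The strain, temperature and reading time are also the ones the students would use.

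I don't know how much kaempferol is actually dissolved and intact. It could have precipitated, oxidized in storage or stuck to the plastic, leaving the bacteria exposed to far less than the label says. That would matter a great deal if I were claiming that kaempferol at this concentration is inactive against S. aureus. But I am judging a broth that students would use as supplied, and I have tested the very lot they would receive. Any such loss would affect their wells as it did mine. Measuring the dissolved concentration or making a fresh stock might explain the failure, but neither would change what the class sees with this product.

A single reading at 24 hours could also hide an early delay in growth, since a slowed culture can catch up. Yet the practical depends on clear wells at 24 hours, so a temporary effect would not rescue it. Nor is the result borderline, such that ordinary classroom variation might tip it into success, because growth is indistinguishable from that with solvent alone.

I would therefore conclude, confidently and without further testing, that this lot does not give the required inhibition under the class protocol, and I would not use it for the practical.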